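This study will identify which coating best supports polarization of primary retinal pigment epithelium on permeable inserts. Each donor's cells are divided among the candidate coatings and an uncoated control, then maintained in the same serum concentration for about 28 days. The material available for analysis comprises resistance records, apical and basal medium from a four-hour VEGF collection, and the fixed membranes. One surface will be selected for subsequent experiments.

We will rank surfaces by the basolateral:apical distribution of bestrophin-1 (BEST1), with VEGF as a supporting outcome only. Over four hours, correctly polarized cells on coatings can yield equal or apically weighted VEGF readings. Using those readings as the primary outcome could eliminate good coatings in favor of the control.

Frozen cross-sections of 10 µm will be stained for BEST1 and nuclei and imaged at about 63×. Summed fluorescence on each side will be normalized to that side's signal area. The primary outcome will be the normalized basolateral value divided by the normalized apical value, with results above one denoting correct polarity.

We will average this index within donors and then across them. Surfaces separated by less than donor variation will be considered tied, and selection will then depend on resistance, epithelial morphology and culture success. No resistance cutoff will apply. ZO-1 and actin staining will verify epithelial organization.

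Any further VEGF collection will last about 24 hours and be corrected for compartment volumes. Because longer sampling is not proven to remove coating effects, VEGF alone will not change the ranking.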